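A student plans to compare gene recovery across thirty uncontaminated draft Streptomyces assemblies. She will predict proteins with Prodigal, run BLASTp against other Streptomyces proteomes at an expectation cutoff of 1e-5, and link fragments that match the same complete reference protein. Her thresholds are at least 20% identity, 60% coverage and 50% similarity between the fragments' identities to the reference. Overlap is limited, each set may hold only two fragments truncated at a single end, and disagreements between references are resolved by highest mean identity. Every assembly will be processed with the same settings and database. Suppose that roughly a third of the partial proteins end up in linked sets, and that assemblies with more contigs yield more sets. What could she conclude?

If I imagine this ending wrongly, the step I suspect is the join. Pieces of two related genes could match one reference, and identical settings would never expose that. More contigs would yield more sets whether the joins were right or wrong.

How often would it happen? The 20% floor is permissive, but a false pair needs two related genes broken in complementary places, and it must outscore any true pairing. With references from the same genus, orthologues usually match far better than paralogues, so choosing the highest mean identity should generally favour the right partner. I would expect errors mainly among transposases, recent duplicates and modular polyketide or peptide synthetases. These are overrepresented at contig breaks, but would have to supply much of the linked material to overturn the overall picture. That seems unlikely in heavily fragmented drafts, and she can check it from the reference annotations.

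I think she can conclude that about a third of partial proteins have plausible partners, and that more fragmented assemblies contain more split genes, inflating their ORF counts. That third is a linking yield and does not measure accuracy or show better recovery in poorer assemblies. Individual joins, especially in repetitive families, remain candidates until supported by reads or PCR.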